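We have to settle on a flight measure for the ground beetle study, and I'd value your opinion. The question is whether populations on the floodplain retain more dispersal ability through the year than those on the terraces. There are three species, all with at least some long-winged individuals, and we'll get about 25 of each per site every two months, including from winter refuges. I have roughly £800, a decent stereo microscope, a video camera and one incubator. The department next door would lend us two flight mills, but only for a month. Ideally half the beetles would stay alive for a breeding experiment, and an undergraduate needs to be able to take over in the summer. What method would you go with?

I would score wing development in every beetle and dissect half for flight muscle. Long-winged carabids often have reduced muscles, and these can change seasonally, so the proportion with both full wings and developed muscles is your best measure. It also works on winter beetles, which may refuse to fly despite being equipped to.

- Randomly assign half of each catch to breeding, balanced by sex. Check their wings by gently lifting an elytron under brief chilling.
- Freeze the rest promptly, then dissect in saline. Measure hindwing length relative to elytron length, and score the metathoracic flight muscles as absent, reduced or full.
- Record sex, ovary stage and whether the beetle is newly emerged, since age and reproduction can mimic a habitat difference.
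- Photograph each dissection and make a reference sheet. Have the student score 30 beetles independently alongside you, blind to site, before taking over.

Spend the money on fine forceps, a camera adaptor and rearing boxes, leaving the incubator for breeding. Twelve dissections per sample will reveal only large differences, so analyse across dates and prioritise several sites per habitat.

Borrow the mills in the peak flight season to check that beetles with full muscles can fly, dissecting them afterwards. Mills would be the main method only for a one-off comparison of endurance. Filmed take-off trials are a useful addition if willingness matters, but a refusal does not show inability.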